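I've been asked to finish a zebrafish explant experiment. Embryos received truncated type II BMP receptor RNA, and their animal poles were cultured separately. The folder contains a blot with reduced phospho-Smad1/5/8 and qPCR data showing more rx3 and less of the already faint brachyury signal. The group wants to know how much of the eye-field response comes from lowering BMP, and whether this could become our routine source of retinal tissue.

The drop in brachyury catches my eye. It could pass for clean neural induction, but it may mean that Nodal–Smad2 signaling has fallen. In Xenopus caps, this receptor can hit Smad2 hard at doses that leave plenty of BMP activity, and the double block pushes tissue toward retina. Our single blot cannot separate those effects. The frog evidence is thin and labs don't all agree, so I need to test this in fish.

I'll make twofold dilutions from our current dose in three clutches, with uninjected and SB431542 controls. Phospho-Smad2 may be faint, so I'll use phosphatase inhibitors and load generously. For both phospho-Smad2 and phospho-Smad1/5/8, I'll divide by the loading signal and then by the matching uninjected ratio, checking that total Smads hold steady. My upper limit is the last dose with phospho-Smad2 inside the control spread. If BMP is untouched there, I can't claim a BMP-only effect with this reagent.

For tissue production, I'll score eye-field genes and actual retina with and without Activin/Nodal inhibition. Maintaining both blocks can suppress those genes in adherent human embryonic stem cells, so I can't assume a benefit.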